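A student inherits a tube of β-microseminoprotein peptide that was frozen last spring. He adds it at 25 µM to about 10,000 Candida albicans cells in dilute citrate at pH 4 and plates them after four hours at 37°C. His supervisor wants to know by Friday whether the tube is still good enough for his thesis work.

**What comparison comes to mind first, and is it enough?**

Most people compare peptide with buffer. That can condemn usable material, probably because trace calcium bound to stored peptide blocks killing even at pH 4.

**What should he add?**

He needs peptide premixed with 25 µM EDTA, plus EDTA alone. Percent killing is 100 × (1 − mixture colonies / EDTA-only colonies).

**When should he give up on the tube?**

He should discard it only if it repeatedly fails with EDTA, including at 50 µM, while fresh peptide kills and matched EDTA controls do not.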